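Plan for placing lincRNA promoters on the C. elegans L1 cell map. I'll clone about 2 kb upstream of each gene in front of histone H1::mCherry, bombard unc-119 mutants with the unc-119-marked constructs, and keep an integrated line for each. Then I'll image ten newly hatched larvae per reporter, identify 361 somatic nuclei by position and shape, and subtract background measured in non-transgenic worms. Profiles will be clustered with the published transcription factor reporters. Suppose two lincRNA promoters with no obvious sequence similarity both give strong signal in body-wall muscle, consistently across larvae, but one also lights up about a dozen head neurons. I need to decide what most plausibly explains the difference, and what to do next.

The wrong conclusion to guard against is assigning neuronal activity to a promoter when it belongs to that particular transgenic line. Ten larvae would agree because they inherit the same insertion, and non-transgenic worms would reveal only autofluorescence. Neither control examines the integration event.

Bombardment inserts a variable number of copies, sometimes rearranged, at an uncontrolled site. A nearby enhancer could add head neurons, as could regulatory sequence from the neuronally expressed unc-119 marker. Higher copy number could also lift weak expression above background. These are real possibilities with one line per construct. However, the marker is present in both lines, and its activity is broadly neuronal, so a restricted dozen cells is not its most obvious signature. Low-copy bombarded reporters also generally reflect their promoters. An insertion artifact is thus a credible minority explanation, whereas two unrelated 2 kb fragments are expected to differ in some cell types.

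Their shared muscle signal needs no special explanation. Transcription factors recognize short motifs that leave no obvious similarity in an alignment, so both fragments can carry muscle elements while only one carries a neuronal element. Common vector sequence would become suspect only if muscle signal recurred across most of the reporter collection.

Cell identity is a smaller concern. The 361 nuclei cover only part of the L1, and crowded head neurons are hard to name by position. That could misname individual cells or omit them from clustering, but would not create a dozen fluorescent nuclei.

The most plausible explanation is that one fragment contains an additional element active in head neurons. The next step is to examine two or three independent lines of each construct, or single-copy insertions at one defined site. If the neuronal signal follows the promoter, as expected, deletions can locate the element and neuronal markers can identify the cells. Single-molecule FISH would then establish whether the endogenous lincRNA is expressed there too.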